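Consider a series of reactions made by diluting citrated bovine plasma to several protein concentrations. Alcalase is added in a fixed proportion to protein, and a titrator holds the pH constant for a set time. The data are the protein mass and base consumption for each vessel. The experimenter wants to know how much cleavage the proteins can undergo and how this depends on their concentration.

Dialyse the plasma and remeasure its protein before making the series. The reason follows from what each vessel contains.

Let the protein concentration be S. If the plasma carries c grams of small solutes per gram of protein, their concentration is I = cS. At a fixed enzyme ratio r, the enzyme concentration is E = rS.

Because I is proportional to S, the series cannot separate a solute effect from a protein effect. Furthermore, I/E = c/r at every dilution. Any suppression governed by that ratio would persist in the weakest mixture, so even a plateau cannot establish an uninhibited baseline. That mechanism is unproven, but expect measured hydrolysis to be roughly a third low even in dilute plasma. The remedy is to reduce c.

1. Keep an untreated sample, and dialyse the remainder cold against distilled water with a cutoff near 14 kDa.
2. Replace the water until its conductivity remains around 1 µS/cm, showing that few ions are still leaving.
3. Determine protein afresh, since dialysis shifts S, and derive all dilutions and enzyme doses from it.
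4. Hydrolyse both materials at the lowest and highest loadings, or across the whole range.
5. Convert base use to degree of hydrolysis (DH). V mL of base at normality N supplies VN milliequivalents. Each cleaved bond releases α protons on average, and m grams of protein contain mh milliequivalents of bonds. Thus DH (%) = 100VN/(mαh), with h = 8.3 meq/g and α = 0.992 at pH 9 and 60 °C.
6. Read the difference between materials as the effect of dialysis, and verify it by assaying free amino groups. A slope that dialysis eliminates should not be assigned to S.

DH only counts bonds, so comparing products also requires size distributions at matched DH. Identifying the responsible solute requires adding candidates back. Evidence for other enzymes and substrates is lacking, so begin those with the paired comparison. For a process fed with untreated plasma, the untreated values still apply.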